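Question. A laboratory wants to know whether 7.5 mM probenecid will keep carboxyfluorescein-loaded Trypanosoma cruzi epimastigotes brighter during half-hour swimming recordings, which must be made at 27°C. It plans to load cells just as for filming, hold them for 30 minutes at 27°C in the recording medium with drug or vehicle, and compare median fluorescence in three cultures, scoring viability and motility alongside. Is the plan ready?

Model answer. The drug might harm the cells, but the viability and motility scores will reveal that. The plan also resembles a risky design, in which an inhibitor is judged only at the growth temperature. Where the uninhibited process is slow, blocking it makes little visible difference. Probenecid's effect on epimastigotes is indeed much smaller at 27°C than at 37°C, probably because cooler controls export less dye.

That misleads only when a small effect is taken to mean that no sensitive transporter exists. This laboratory is asking how much brightness the drug preserves during recordings at 27°C. If the benefit is slight in the test, it will be slight during filming, and a larger benefit in warmer cells could not change the decision.

The plan is ready. Run it at 27°C, divide the treated median by the vehicle median for each culture, and adopt probenecid if the gain is useful and swimming is unaffected.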